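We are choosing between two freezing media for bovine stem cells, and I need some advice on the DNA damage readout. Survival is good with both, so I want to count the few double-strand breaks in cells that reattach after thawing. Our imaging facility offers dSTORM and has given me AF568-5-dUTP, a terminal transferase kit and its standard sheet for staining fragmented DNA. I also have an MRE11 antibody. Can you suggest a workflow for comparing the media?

The customary TUNEL stain uses an hour's incubation and abundant natural dNTPs, which can leave sparse breaks undetected. The likely reason is that the transferase builds some tails wholly from natural nucleotides before adding a single bulky fluorescent one. Both media could then look gentler than they are.

Instead, supply five times as much dye-dUTP as natural nucleotide and let the reaction run overnight. After pre-extraction, fixation and washing, add 100 µL of enzyme buffer per coverslip, containing 50 µM AF568-5-dUTP, 10 µM combined dNTPs and approximately 4 µL of kit enzyme. Hold at 37 °C for 12 hours in a sealed, damp, dark box. Follow with three PBS washes, 30 minutes of blocking and your antibody.

Nobody knows what fraction of ends this captures. Before comparing media, adjust duration and dNTPs on uniformly damaged cells until counts above background stop increasing, with the no-transferase blank still low.

Also check that deliberate breakage increases MRE11 overlap relative to untreated cells. To allow for crowding, divide observed overlaps by the mean from about 20 random repositionings of one channel's clusters within each nucleus. A ratio of 1 means chance.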